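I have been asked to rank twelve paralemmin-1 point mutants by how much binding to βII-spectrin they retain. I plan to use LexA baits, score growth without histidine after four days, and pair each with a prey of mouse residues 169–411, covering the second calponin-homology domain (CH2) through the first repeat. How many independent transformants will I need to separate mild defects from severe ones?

Before counting colonies, I should look at my reference. It is a shortened protein, and I am assuming that what has been left on it does no harm. Yet a partial removal can leave behind something that holds down the remainder, so that taking away more works better. Immunologists meet this pattern in some infected mice: depleting either of two T cell subsets lowers survival, while depleting both can leave it near normal, for unknown reasons.

My prey has lost CH1 but keeps the first helix of CH2, which probably masks the binding site. Even wild-type paralemmin-1 gives only a weak signal with it. Mild and severe mutants would crowd together near background, and extra replicates would not widen that range.

So the prey comes first. Cutting neatly between domains is not enough here, and I need to start inside CH2. I will build 185–411, which lacks that helix and supports growth with wild-type bait at 100 mM 3-aminotriazole, keeping 169–411 for comparison. I will pilot both across 0–200 mM, including 1, 2, 5 and 10 mM, then choose the replicate number from the scatter with 185–411.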